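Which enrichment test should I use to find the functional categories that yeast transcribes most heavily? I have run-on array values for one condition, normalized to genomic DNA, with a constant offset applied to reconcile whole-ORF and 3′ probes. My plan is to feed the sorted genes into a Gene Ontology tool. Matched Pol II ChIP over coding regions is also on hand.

A rank-based enrichment test is fine, but repair its input first. Categories differ in gene length, and yeast run-on signal decreases with length more sharply than polymerase occupancy does. Your offset leaves that excess in place, favoring categories full of short genes, such as ribosomal proteins.

Undo the offset. Turn log2 run-on and log2 ChIP into z-scores across their common genes, keeping the run-on log2 mean m and standard deviation s. Separately for each probe design, smooth each assay against ORF length with lowess, starting at a 20% span. Then subtract the gap between the curves:

corrected log2 rate = [run-on z − (run-on curve − ChIP curve)] × s + m.

If there is no gap, skip this. Otherwise, check that the adjusted values follow ChIP's length trend without an extra break between designs, and run enrichment on the new order.

The adjustment assumes that ChIP, which avoids run-on labeling, shows the true trend. Its support is confined to one yeast array platform, so run both rankings and report which categories depend on it.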